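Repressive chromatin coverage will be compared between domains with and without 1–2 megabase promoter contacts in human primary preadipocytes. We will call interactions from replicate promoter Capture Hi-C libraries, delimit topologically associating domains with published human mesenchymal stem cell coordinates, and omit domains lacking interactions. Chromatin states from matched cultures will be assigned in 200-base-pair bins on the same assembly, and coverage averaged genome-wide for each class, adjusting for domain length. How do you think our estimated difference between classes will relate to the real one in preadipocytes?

The main thing to weigh is that your domain boundaries come from a different cell type. Where a preadipocyte boundary differs from the mesenchymal stem cell one, some chromatin will be assigned to the wrong domain, and occasionally a whole domain will enter the wrong class. To erase or reverse the difference, though, that would have to affect a large share of the sequence, or be strongly tied to both repression and contact class. Domain boundaries are largely shared between cell types, and these two are close relatives. A shift of a few tens of kilobases changes only a few percent of a megabase-scale domain. Occasional splits or mergers matter more at individual loci, but in a genome-wide average they should mostly mix the classes a little. The features that vary more with cell type, promoter contacts and chromatin states, are both measured in your own cells.

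Domain length is the other plausible concern. Domains that accommodate 1–2 megabase contacts tend to be large, and large domains tend to be gene-poor and more repressed, which could produce a sizeable difference on its own. You already adjust for length, however, and omitting domains without interactions keeps unbaited gene deserts out of the comparison class. Any residual length effect should be modest, with the comparison best supported over the sizes that both classes share.

I would expect your estimate to have the same sign as the real length-adjusted difference in preadipocytes and to be close to it in size, perhaps slightly smaller because of imperfect boundaries. The borrowed coordinates are adequate for this purpose. The result will describe the average association among domains with detected promoter interactions, and will be more dependable than the assignment of any single domain.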